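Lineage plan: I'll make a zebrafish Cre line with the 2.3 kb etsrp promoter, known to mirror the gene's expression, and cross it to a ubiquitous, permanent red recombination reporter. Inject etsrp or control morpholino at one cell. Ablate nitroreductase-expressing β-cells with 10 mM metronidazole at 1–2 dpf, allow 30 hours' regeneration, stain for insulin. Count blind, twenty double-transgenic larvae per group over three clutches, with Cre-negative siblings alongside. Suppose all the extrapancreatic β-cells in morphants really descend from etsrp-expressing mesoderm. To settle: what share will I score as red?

Your red share will be the fraction of those cells whose ancestors made enough Cre to switch the reporter. Once that happens, the label is inherited, so it doesn't matter that etsrp turns off as they become β-cells. Expression starts around early somitogenesis, leaving more than two days for recombination and red protein accumulation before you score.

The obvious worry is inefficient recombination in a new line. To hide the lineage, it would have to fail in most progenitors. A poor insertion can do that, but you have a faithful promoter, a constitutively active Cre with no tamoxifen window, and a ubiquitous reporter. Hours of expression should switch most cells, with misses mainly among those expressing etsrp weakly or briefly. Choosing a founder whose offspring have broadly red vessels, as you normally would, makes severe under-labelling unlikely.

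I also wondered whether the morpholino could reduce Cre itself. Blocking Etsrp protein shouldn't prevent the promoter's initial activation, which depends on upstream factors, although it may weaken later maintenance. Direct knockdown would require your construct to retain the morpholino's binding site in the etsrp leader. That is easy to check and avoid during cloning, and a faithful promoter doesn't need to keep that site intact.

I would expect you to score a clear majority of the extrapancreatic β-cells in morphants as red, roughly 70–90% with a well-expressing line, although the exact figure depends on the insertion. Cre-negative siblings should show no reporter signal, and endoderm-derived islet β-cells should be essentially unlabelled. The unlabelled minority outside the pancreas would be compatible with incomplete recombination and would not imply a second origin. The plan should reveal the etsrp lineage's contribution, with your percentage serving as a lower bound.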